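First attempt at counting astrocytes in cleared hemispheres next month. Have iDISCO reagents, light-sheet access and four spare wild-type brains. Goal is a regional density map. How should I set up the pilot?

I'd use a nuclear marker, SOX9, and make even antibody penetration the pilot's main test. Nuclei are easy to segment, whereas GFAP misses many gray matter astrocytes.

1. Test the antibody now on methanol-treated sections from one hemisphere. If it fails, try another SOX9 antibody or the methanol-free protocol.
2. Keep the opposite hemisphere for conventional reference counts. Of the other six, use four for two dilutions in duplicate (try 1:250 and 1:1000), one as a no-primary control and one as a spare.
3. Follow iDISCO+, allowing about seven days each for primary and secondary at 37°C, and roughly four weeks overall. Use an Alexa Fluor 647 secondary, spun down to remove aggregates, and fill tubes completely to limit oxidation.
4. Image at about 2 µm per pixel with 3 µm steps, and take a coarser 488 nm autofluorescence scan for registration.
5. Detect nuclei and register to the Allen atlas with ClearMap or BrainGlobe, excluding ventricular and neurogenic zones, where other cells express SOX9.
6. Hand-count small volumes in cortex, striatum and thalamus, aiming for about 90% precision and recall at every depth.

A bright rim with a dim center means you need longer incubation or more antibody, with 1 to 2 mm slabs as the fallback. Tissue shrinks, so report density per atlas volume, and take one hemisphere through the whole analysis before imaging the rest.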